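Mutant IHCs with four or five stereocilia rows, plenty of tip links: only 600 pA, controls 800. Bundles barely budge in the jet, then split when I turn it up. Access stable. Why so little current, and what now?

Most likely the jet isn't saturating these bundles. Extra rows stiffen them, so they split before all the channels open. Treat 600 pA as a lower bound.

Stay below the splitting drive and try an offset, which may recruit understimulated rows. Give two identical sine bursts with a step toward the tallest row between them, starting around 100 ms and a quarter of the sine's peak drive. Increase the step cautiously until the second response stops growing. A second-to-first ratio above one, absent without the step, suggests missed current. Repeat a small stimulus to check for damage. Do controls identically.

Failing that, try short pulses from a 10 µm tip about 5 µm away, or a stiff glass probe contacting the whole tall row, in 100 nm steps to about 1 to 1.5 µm.

If the current climbs to control levels or beyond, the stimulus was limiting. If it stays near 600 pA despite the offset, with every row moving, suspect fewer working channels or lower conductance, which single-channel events after brief BAPTA treatment can distinguish.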